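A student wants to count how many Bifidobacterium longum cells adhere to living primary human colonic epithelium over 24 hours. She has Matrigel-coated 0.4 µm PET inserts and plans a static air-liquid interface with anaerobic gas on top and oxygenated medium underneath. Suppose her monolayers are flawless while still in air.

**Does that appearance validate her inserts?**
No. Such sheets develop damaged patches under anaerobic gas and mostly die or detach after a day with even probiotic Lactobacillus rhamnosus GG.

**What should she start with?**
She should use 8 µm PET, anchoring and drying a thin collagen I film on it before adding Matrigel. This preserves the sheet through that exposure.

**Does this carry over to Bifidobacterium?**
The collapse is established only with L. rhamnosus GG. She should give both supports 24 anaerobic hours with her strain, then choose by whole-membrane live-cell coverage.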